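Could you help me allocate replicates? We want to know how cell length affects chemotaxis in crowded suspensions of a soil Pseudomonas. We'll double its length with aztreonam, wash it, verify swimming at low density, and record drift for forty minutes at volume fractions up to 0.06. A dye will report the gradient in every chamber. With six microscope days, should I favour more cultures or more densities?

Most people would ask whether the swimmers stir away the gradient, but your dye will show that. Before dividing up the days, notice that your quality check involves cells that seldom touch, whereas your measurement involves constant collisions. Any side effect that acts through contact will pass the check and then recur in every replicate.

For you, that could be stickiness accompanying the extra length. Clumps might lower drift and make long cells seem poor navigators, though even the sign of the error is uncertain. In E. coli, cephalexin elongation can greatly increase aggregation by the adhesin Antigen 43 despite normal individual swimming, and the remedy is to compare both lengths in a validated Δflu mutant, which lacks it. The cause is unknown, so for your organism and drug this is only a suspicion.

Spend the first day comparing treated and untreated cells by microscopy or settling, at 0.06 for forty minutes. If both stay dispersed, give the other five days to independent cultures, each covering both lengths across your densities. If they clump, postpone those days and identify the adhesin, which may be a different one. Book the replicates once its deletion mutant matches the parent's collective motion and chemotaxis when untreated, and remains separate and normally motile when elongated.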